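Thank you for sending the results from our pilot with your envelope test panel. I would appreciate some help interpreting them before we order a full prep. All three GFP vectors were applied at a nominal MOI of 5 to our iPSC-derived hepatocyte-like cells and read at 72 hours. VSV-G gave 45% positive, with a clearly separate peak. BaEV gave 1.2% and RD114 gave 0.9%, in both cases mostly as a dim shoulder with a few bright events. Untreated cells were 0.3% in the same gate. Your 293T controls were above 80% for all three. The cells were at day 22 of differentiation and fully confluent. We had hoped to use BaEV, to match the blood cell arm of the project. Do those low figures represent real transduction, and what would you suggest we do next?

Those figures show at most a trace of real transduction, and I wouldn't order a full BaEV prep on this result. The few bright events may be transduced cells, possibly a less differentiated subpopulation. The dim shoulder is more likely GFP protein carried in with the vector, or a shift in autofluorescence, which is high in these cells. The difference between 1.2% and 0.9% isn't meaningful.

The 293T controls show that all three vectors are active, and the separate VSV-G peak indicates that your cells can be transduced and use the promoter. That points to entry. The likeliest explanation is low ASCT2 (SLC1A5), which is the main receptor for both RD114 and BaEV and tends to be low in mature hepatocytes. BaEV is also listed as using ASCT1 (SLC1A4), but human ASCT1 alone can admit the vector so poorly that the effective titre is around a thousandth of the 293T figure. Poor access to receptors in a tight monolayer could also contribute.

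My suggestion is to use VSV-G for the hepatocytes, with the same transfer vector as the blood arm. The envelope governs entry, so the integrated construct will be identical. Try MOIs of 5, 10 and 20, check albumin secretion and viability, and aim for similar vector copy numbers between arms.

If the envelope must match, one more small pilot should settle it:

- Test BaEV at MOIs of 5 and 25, with and without Vectofusin-1 at about 10 µg/ml, keeping VSV-G as the positive control. The ASCT1 penalty is uncertain in hepatocytes, but if ASCT2 is missing, these changes are unlikely to close the gap.
- Include wells with 10 µM raltegravir and read at day 7. Real, integrated signal will persist and be suppressed by the drug, whereas carried-over protein fades.
- Transduce at the hepatoblast stage too, or just after replating, when cells are more accessible. Earlier transduction is your best chance with BaEV, but confirm that expression survives maturation.
- Measure SLC1A5 and SLC1A4 by qPCR at both stages against 293T cells. Low SLC1A5 would favour the receptor explanation, even if SLC1A4 is plentiful.

When you read it, plot GFP against an empty neighbouring channel, so that autofluorescent cells fall on the diagonal. If BaEV remains at a few percent, go with VSV-G.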